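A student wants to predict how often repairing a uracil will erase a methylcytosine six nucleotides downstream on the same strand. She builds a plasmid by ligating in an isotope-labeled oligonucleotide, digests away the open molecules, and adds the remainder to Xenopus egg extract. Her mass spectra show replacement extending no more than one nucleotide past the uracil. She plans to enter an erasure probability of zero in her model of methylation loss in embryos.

Her plasmid was closed in a tube and never supercoiled, so the proposed zero rests entirely on relaxed DNA.

**Question 1. Why might that invalidate the prediction?**

Erasure requires a patch that covers the uracil and six downstream positions. Egg extract can make almost no such patches on relaxed circles, yet make them in a substantial minority of repairs on negatively supercoiled ones. Its topoisomerases do not guarantee equivalent outcomes. Incision releases supercoils, so topology may influence which proteins assemble beforehand, although this is unproven.

**Question 2. How should she obtain the probability?**

She should place ¹³C/¹⁵N purines up to and beyond the distance of interest, keeping close to her target's GC content, since GC-poor DNA can lengthen patches. A separate 5′-labeled substrate will reveal upstream excision.

After ligation and cleanup, she should incubate half with gyrase and ATP for about three hours at 37°C and mock-treat the other half. Both need phenol extraction, precipitation, and a topology check on a chloroquine gel.

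She should then assay both without pre-incision, starting near 150 nM plasmid and 1.5 µg/µl protein. A time course should confirm completion at about an hour, and a second protein concentration should be included.

For the excised fragment, negative-ion electrospray gives mass = charge × (m/z + 1.008). Replacing U with T adds 14 Da, and each heavy purine replaced removes about 15 Da. The probability is the summed peak height of products replaced through downstream position six, divided by that of all repair products. Complete label loss gives a minimum length and counts toward erasure.

**Question 3. What belongs in the model?**

She should run it with both probabilities, stating the topology, sequence, and extract concentration for each. The evidence for this effect is limited, and nobody has established which plasmid better represents chromatin. If the predictions diverge, she must report that uncertainty.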